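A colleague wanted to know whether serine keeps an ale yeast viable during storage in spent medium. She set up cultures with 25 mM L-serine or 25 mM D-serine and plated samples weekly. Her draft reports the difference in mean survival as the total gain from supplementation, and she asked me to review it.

That difference measures only the advantage of L over D. In laboratory yeast, D-serine can itself extend lifespan at 10–30 mM, although less than L-serine and without substituting for it nutritionally. If ale yeast behaves similarly, her figure understates the gain. The effect may not transfer, so she should repeat the experiment with unsupplemented cultures and both isomers at 5, 10 and 25 mM. At each dose, L minus unsupplemented gives the total gain, while D minus unsupplemented tests her control. Both need confidence intervals.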